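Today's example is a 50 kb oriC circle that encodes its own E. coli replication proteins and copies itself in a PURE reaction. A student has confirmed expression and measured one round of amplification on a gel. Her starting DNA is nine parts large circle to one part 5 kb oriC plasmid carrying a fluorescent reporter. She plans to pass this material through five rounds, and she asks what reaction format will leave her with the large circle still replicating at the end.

A small circle outgrows a large one by using the same proteins and finishing sooner, but it can do so only once it exists. When you start with clean large circles, small ones probably have to arise through breakage and religation. Adding 8% dextran can suppress their appearance over a short series, so it would be premature to insist on compartments there.

Now look at her starting DNA. A tenth of it is already a small circle with an origin and no replication genes. Nothing needs to break for that plasmid to spread, and dextran has not been shown to remove an existing competitor. The textbook expectation of takeover in bulk applies. If she must propagate this mixture, she should use compartments in the usual way.

First, she dilutes the DNA into cold reaction mix and makes water-in-oil droplets. Mean occupancy is molar concentration times droplet volume in liters times Avogadro's number. At a mean of 0.1, about 95% of occupied droplets hold a single molecule. She should handle the DNA gently, because large circles shear.

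Second, she incubates the emulsion at 37°C. A large circle can make the proteins that copy it, whereas a reporter plasmid alone cannot. She must confirm that one large circle expresses enough at her droplet size.

Third, she breaks the emulsion, recovers the DNA, and measures both species against standards, using specific qPCR assays if there is too little for a gel.

Fourth, she divides large-circle output by input to obtain fold amplification, dilutes back to the same occupancy, and makes fresh droplets. Summing log2 of those folds gives her total doublings.

Finally, she checks that the reporter's share is falling, verifies the size of the final product, and sequences it. Separation is the right tool because her competitor was there from the first minute.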